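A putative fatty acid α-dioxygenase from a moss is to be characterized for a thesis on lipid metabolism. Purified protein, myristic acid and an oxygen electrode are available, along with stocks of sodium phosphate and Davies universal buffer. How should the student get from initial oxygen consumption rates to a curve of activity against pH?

Write each rate as v = A(pH) × B(buffer, pH), where A is the pH response and B the buffer's effect. Normalizing removes B only if it is constant, which one mixture cannot guarantee. For the purified cyanobacterial α-dioxygenases CalDOX and LepDOX, Davies buffer reduces a pH 6–9 plateau to weak activity at pH 7 alone, and 0.1 M phosphate gives much lower rates than acetate or Tris at matching pH.

The moss enzyme may differ, so compare phosphate with Tris at pH 7. Default to Tris–HCl at pH 7 routinely, and profile in separate 0.1 M acetate (pH 4–6), Tris (7–9) and glycine (9–10).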